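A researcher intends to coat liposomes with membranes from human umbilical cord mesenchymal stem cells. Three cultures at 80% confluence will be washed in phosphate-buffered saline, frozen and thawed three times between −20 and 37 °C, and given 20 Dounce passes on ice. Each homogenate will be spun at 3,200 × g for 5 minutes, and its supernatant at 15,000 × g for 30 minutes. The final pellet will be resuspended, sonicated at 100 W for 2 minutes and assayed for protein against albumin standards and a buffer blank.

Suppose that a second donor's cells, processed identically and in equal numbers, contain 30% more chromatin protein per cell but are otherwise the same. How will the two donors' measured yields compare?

I need to follow the extra chromatin protein, because the assay will count it only if it reaches the final pellet. It starts in nuclei, mostly bound to very long DNA. Three freeze-thaw cycles and Dounce homogenisation will break the cells and damage some nuclei, so I have to consider whether chromatin escapes the first spin and gets counted as membrane.

A damaged nucleus does not readily turn into small particles, though. At the salt concentration of phosphate-buffered saline, histones stay on DNA and chromatin remains condensed or clumped. There is no added nuclease, and the sonication that would fragment it comes after both spins. Five minutes at 3,200 × g is well beyond what nuclei need to sediment, so intact nuclei, torn nuclei and clumps should all leave in the discarded pellet. Nuclear proteins that dissolve should mostly stay in the 15,000 × g supernatant, which is also discarded. Only intermediate fragments and material stuck to membranes reach the assay.

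How much would that have to be? For a 30% increase in chromatin to raise the yield by even 10%, chromatin would need to make up a third of the final protein. As a rough estimate, I would allow 10 to 15 pg of chromatin protein per cell and a final pellet of about 20 pg per cell. If 5% of the chromatin carried through, it would form about 3% of the pellet, and the donors would differ by about 1%. Mitochondria and other organelles will contribute considerably more protein, so I would call this a crude membrane fraction, but their contribution is the same for both donors.

I expect essentially equal measured yields, with any excess for the second donor amounting to a few percent at most and lost in the variation between preparations. Nearly all the extra chromatin is discarded after the first spin.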